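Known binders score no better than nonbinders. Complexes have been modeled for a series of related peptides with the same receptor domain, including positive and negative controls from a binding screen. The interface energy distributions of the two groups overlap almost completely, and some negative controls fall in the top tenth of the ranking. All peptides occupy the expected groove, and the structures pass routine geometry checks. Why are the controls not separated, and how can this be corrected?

Most likely, the modeling forces every peptide into a bound pose, and the interface score omits the cost of getting there. Refinement removes the clashes that would expose nonbinders, so groove occupancy and good geometry say little about binding.

Work through these causes in order:

- Peptide strain and receptor distortion may be hidden. Check whether high-ranking negatives have shifted anchors, strained backbones or buried unsatisfied polar groups. Rebuild from an experimental complex with the receptor backbone restrained, and include peptide internal energy, as FlexPepDock's reweighted score does.
- The score may mainly reward size or hydrophobicity. Plot it against length, hydrophobicity and charge, which is the quickest check. If it follows one, compare matched peptides or correct for that trend.
- Sampling noise may swamp the differences. Repeat several peptides with new seeds. If their ranks move substantially, generate at least 200 models each, try neighboring registers and average the best ten.
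- The screen's labels may reflect solubility, display or avidity. Retest a few high-ranking negatives and low-ranking positives by fluorescence polarization or SPR.

Before rejecting the score, rebuild the controls with a second model builder (Rosetta, if you haven't used it), keeping the template, minimization and scoring the same. A builder can leave errors in all its models that minimization and averaging won't remove, though switching may not help for peptides.

Judge each change by ROC AUC on controls withheld from tuning. If separation stays poor, try AlphaFold-Multimer, ranking by interface PAE and peptide pLDDT, or fit a position-specific sequence model to the screen. Until something separates the controls, use the structures to suggest contacts and choose peptides experimentally.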